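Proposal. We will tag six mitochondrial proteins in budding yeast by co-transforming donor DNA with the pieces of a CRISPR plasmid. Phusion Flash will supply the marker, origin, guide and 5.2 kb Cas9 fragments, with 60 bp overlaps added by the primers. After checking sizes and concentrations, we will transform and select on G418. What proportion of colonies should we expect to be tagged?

Review. I can't give a figure while migration is the only evidence of what each tube contains. Anything that travels with the desired product gets counted as that product. People who label DNA nicks meet this when impurities in their fluorescent nucleotide run with genomic DNA and inflate a perfectly sharp band.

Your Cas9 fragment would run in essentially the same place with an entire overlap gone, and this enzyme can probably leave long products incomplete, though the evidence is limited. Yeast can close the marker and origin into a circle without Cas9, so resistant colonies may be mostly untagged. That could cost you more than point mutations would.

Please add a test before transformation. Re-amplify each purified, diluted fragment using roughly 20-nucleotide primers that match the outermost bases of its overlaps, with no-template and assembled-plasmid controls. Where the plasmid amplifies but the fragment fails, return to the original template with PrimeSTAR GXL, despite its higher stated error rate, and test again. Use about 50 fmol of each passing fragment, and budget provisionally for half to four-fifths of colonies being tagged, depending on locus.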